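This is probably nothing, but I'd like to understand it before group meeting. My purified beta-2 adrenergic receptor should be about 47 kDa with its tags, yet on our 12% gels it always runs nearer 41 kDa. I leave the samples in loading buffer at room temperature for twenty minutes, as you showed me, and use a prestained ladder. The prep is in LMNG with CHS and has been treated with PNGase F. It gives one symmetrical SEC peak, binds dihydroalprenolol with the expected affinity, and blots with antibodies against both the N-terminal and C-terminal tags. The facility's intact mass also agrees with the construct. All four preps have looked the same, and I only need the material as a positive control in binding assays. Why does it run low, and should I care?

It runs low because that is normal for a membrane protein, and you needn't worry. Hydrophobic transmembrane helices bind SDS differently from the soluble proteins in a ladder and often stay partly folded, so GPCRs commonly migrate faster than their mass predicts. Your 41 kDa is about 13% low, well within the usual range. Prestained markers are only approximate, which may account for a little of the gap, and PNGase F has removed the glycans that would otherwise slow the band.

The one explanation that would matter is truncation, and you have ruled it out, since the intact mass matches and both terminal tags are present. The symmetrical SEC peak, expected dihydroalprenolol affinity and four consistent preps also make it a sound positive control, so no further experiments are needed. Keep preparing samples at room temperature, because boiling tends to aggregate receptors and leave them at the top of the gel.

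For group meeting, label the band with both masses, put the mass spectrum beside it and say, "The receptor runs at about 41 kDa rather than 47 kDa, as is typical of helical membrane proteins, and intact mass confirms that it is full length." If anyone wants a reference, Rath and colleagues described the link between detergent binding and anomalous migration in PNAS in 2009.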